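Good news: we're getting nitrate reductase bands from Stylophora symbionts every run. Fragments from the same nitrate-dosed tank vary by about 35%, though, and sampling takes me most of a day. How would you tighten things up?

I'd shorten the sampling window first. Nitrate reductase can change within hours with light and nitrate supply, so a day of sampling probably builds a time course into your replicates. Collect everything within 30 to 60 minutes, say four hours after lights-on and at a fixed interval after dosing. Snap-freeze whole fragments in labelled foil, store at −80 °C and process later. Try a split fragment first to confirm that freezing preserves symbiont recovery and your band.

Then I'd work through these:

- Match the fragments. Tips, shaded sides and different colonies differ physiologically, so cut similar pieces from below the tip, record the parent colony and allow about two weeks of healing.
- Even out exposure. Rotate rack positions, check light and flow, and measure nitrate at collection. A dosing pump helps if it falls much between doses, but try it on a few fragments first. Your band may depend on those dips, since steadily supplied symbionts can show little of the enzyme. If it fades, return to pulses and sample about three hours after dosing.
- Standardise extraction. Process randomised batches of four to six, ice-cold with protease inhibitors, using identical washes and bead-beating times. Check breakage under the microscope.
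- Load equal symbiont protein. Host carryover dilutes the signal, so wash pellets two or three times, then normalise to a total protein stain.
- Make blots comparable. Put a pooled reference on every gel and use a dilution series to confirm that exposures are linear.

To find where the scatter arises, collect six fragments together, split each slurry into two extractions and run each in duplicate lanes. Disagreement between lanes points to blotting, between extractions to processing, and between fragments to biology. Before that, plot your existing values against collection time, since a trend could give you the answer for free.

If you can't freeze everything at once, sample at the same hour over several days, with every treatment represented daily. And if 35% persists, that's plausible biological variation for corals. Compare treatments within colonies and replicate tanks. At that coefficient of variation, about eight or nine independent replicates per group should detect a difference equal to half the mean.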